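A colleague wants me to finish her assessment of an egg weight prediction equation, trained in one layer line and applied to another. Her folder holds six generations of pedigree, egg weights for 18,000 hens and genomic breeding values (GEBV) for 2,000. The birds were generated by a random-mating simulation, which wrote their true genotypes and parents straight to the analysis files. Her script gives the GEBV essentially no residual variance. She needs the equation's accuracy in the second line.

Can I keep her setting? I would free that residual if imputation, genotyping mistakes or misrecorded parents could make the GEBV depart from the pedigree. Here the files contain the simulator's true genotypes and parents. Each GEBV is an exact additive sum passed down a correct pedigree, so her setting is right.

I'll keep the training line's records out, build the relationship matrix A from all six generations, and include egg weights from hens without a GEBV. Then I'll run bivariate REML with GEBV = mean + animal and egg weight = fixed effects + animal + residual. The genetic covariance will be G ⊗ A, with G unstructured. The GEBV residual stays fixed just above zero for numerical stability, with no residual covariance. Maternal terms belong only if she simulated them.

Accuracy is then cov(a,g)/√[var(a) × var(g)], with a and g the additive effects for egg weight and GEBV. I'll send her that estimate and its standard error, noting that GEBV heritability is one by construction.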